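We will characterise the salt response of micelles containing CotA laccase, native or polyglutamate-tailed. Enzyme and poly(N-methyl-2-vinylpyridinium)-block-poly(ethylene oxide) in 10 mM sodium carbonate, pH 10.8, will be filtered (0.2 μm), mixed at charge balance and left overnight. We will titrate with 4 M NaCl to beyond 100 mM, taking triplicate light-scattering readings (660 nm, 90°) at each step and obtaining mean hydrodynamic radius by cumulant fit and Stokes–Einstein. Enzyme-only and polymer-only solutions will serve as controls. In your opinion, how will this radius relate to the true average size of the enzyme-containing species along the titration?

A cumulant fit weights each species by the light it scatters, which scales roughly with mass concentration times particle mass. As salt weakens the electrostatic complex, micelles will coexist with small complexes and free enzyme, so the question is whether the survivors can mask what has been released.

They easily can. As a rough illustration, take 30 nm micelles a hundred times as massive as 3 nm free enzyme. With only 10% of the material still in micelles, they supply about 90% of the light, and the cumulant radius is around 17 nm, although the mass-averaged radius is below 6 nm. Triplicates and single-component controls do not remove this weighting. Follow dilution-corrected intensity too, and measure free enzyme independently, for example by fluorescence correlation spectroscopy. Native and tailed CotA may release enzyme at different salt concentrations, so their biases need not cancel.

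The radius should be reasonably representative while nearly all the enzyme is in micelles, but it will substantially overestimate the average size during disassembly, making break-up look later and less complete than it is.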